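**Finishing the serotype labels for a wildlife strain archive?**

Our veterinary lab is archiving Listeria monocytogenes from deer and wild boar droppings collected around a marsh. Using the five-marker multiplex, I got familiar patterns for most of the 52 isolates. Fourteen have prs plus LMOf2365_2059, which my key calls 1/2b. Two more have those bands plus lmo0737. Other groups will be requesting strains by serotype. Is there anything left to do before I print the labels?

Most people would rerun the PCR one target at a time and print the labels if the bands held. They probably will hold, but that only verifies which genes are there. Strains can keep their antigens while these markers come and go.

Your fourteen may be 1/2b, 3b or 7. They may also be ST782, a 4b clone without LMOf2365_1900, or 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Both are known from surface water, so take them seriously around a marsh. Here is what I would do.

1. Give the archive separate fields for PCR profile, serotype and evidence, and leave the serotype open for all sixteen.
2. Check that the two three-band cultures are pure. That pattern can be real and has so far meant 1/2a. With LMOf2365_1900 as well, it would indicate the 4b variant IVb-v1.
3. Sequence all sixteen and use core-genome multilocus sequence typing (MLST) to place them among references of known serotype. This step matters most. Ignore any automatic PCR-serogroup call, which just rereads your markers. Lineage II points to 1/2a here, but lineage I contains both real 1/2b and ST782, so get the clone.
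4. If antisera are easier to obtain, run the full O and H panels instead. You need O to tell 4b from 1/2b and H to tell 1/2a from 1/2b.
5. Believe the clustering or serology over the bands. Look at the genes flanking an absent marker to rule out an assembly gap. Check each isolate, since patterns vary within some sequence types, including ST912 and ST1082.
6. On a tight budget, screen with seven-locus MLST or additional lineage and 4b PCR targets, though those markers can also move. Label unverified IIb tubes "PCR profile IIb, serotype unconfirmed."

The key works for most common clones, and how often it fails in wildlife is unknown. Your own estimate is the number reassigned divided by the number of two-band isolates you independently check.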